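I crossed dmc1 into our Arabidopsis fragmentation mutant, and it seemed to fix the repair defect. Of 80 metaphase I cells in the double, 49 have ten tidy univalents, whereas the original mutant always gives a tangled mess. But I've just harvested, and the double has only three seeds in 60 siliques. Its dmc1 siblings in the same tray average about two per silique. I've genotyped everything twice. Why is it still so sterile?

Most likely repair is still defective. Random segregation of univalents explains dmc1's two seeds per silique, but your double is about fortyfold worse, and 31 of your cells weren't tidy. Even tidy univalents can hide breaks, probably because cohesion holds the pieces against the sister chromatid. Some cohesion lasts until anaphase II, so anaphase I can also look deceptively good.

1. Count fragments and bridges in about 50 cells at anaphase II to early telophase II, across several plants, alongside both single mutants. Keep metaphase II separate, as sisters are still joined. Fragmentation well above dmc1 would mean that removing DMC1 reduces tangling without fully restoring repair. If so, a spo11-1 triple should remove the fragments and restore roughly dmc1 seed set.
2. If cells are as clean as dmc1 after sisters separate, suspect a female or postmeiotic defect, since your spreads presumably sample only male meiosis. Pollinate the double and dmc1 with wild-type pollen, at least 30 pistils each, and compare Alexander-stained anthers. Persistently lower seed set in the double points to the female side.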